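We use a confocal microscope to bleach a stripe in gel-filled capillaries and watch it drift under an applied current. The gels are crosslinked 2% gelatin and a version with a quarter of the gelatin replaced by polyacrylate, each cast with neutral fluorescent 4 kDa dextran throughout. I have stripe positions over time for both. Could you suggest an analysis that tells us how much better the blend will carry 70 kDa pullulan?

The natural first move is to divide one stripe speed by the other. However, bleaching only marks the dextran, so the stripe reports how that molecule passes through the pores. Even a 2% network can discriminate by size. Large molecules may lose about half their mobility in gelatin and gain about half in an anionic blend, leaving your ratio around threefold too low.

Start by casting both gels separately with 4, 10 and 70 kDa neutral dextrans, plus labelled pullulan if available. Prepare three or more capillaries per condition in the intended medium.

Next, measure resistance R across each gel of length L, and convert current I to field with E = IR/L. Follow the stripe centre for matching intervals with and without current, then compute μ = (v_on − v_off)/E.

Plot μ against size and quote the gel ratio for the probe closest to your pullulan. Pool sizes only if μ_large/μ_small matches between gels within error. This behaviour has not appeared consistently across laboratories, so use your plot to test whether it applies.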